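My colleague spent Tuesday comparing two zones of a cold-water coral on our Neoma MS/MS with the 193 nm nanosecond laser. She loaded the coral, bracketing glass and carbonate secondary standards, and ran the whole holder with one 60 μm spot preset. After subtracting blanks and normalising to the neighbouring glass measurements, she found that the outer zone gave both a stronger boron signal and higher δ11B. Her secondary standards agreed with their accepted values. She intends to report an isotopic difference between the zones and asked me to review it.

Values like these come from dividing the coral's measured 11B/10B by that of the glass, which cancels whatever fractionation the two share. On this instrument the cancellation can fail if the carbonate beam is made wider than the glass beam. Signal and δ11B then rise together, even though older instruments would lead one to expect lower δ11B.

Her run used a single preset, so both zones and the glass had the same diameter, fluence, repetition rate and mode. There was no wider beam to inflate the outer zone. A stronger signal at a fixed diameter does not call for resizing the spot, and the secondary standards support her calibration.

Her reduction should stand. She should average the replicates in each zone, subtract the inner mean from the outer, and compare the difference with its uncertainty, including session reproducibility. If the difference is resolved, she can report it as a feature of the skeleton, just as she proposed.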